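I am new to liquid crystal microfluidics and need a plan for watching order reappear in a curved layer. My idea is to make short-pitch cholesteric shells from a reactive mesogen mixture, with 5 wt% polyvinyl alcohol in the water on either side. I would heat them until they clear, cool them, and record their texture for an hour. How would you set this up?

Start with polyvinyl alcohol (PVA) that is at least 98% hydrolyzed. With 5 wt% of the customary 87–89% grade, shells of 6OCB-1-ene/RM257/S5011 containing 6 wt% HDDA burst within seconds of cooling back from isotropic, just as your hour would begin. With 98% or 99+% PVA, they remain intact. Survival is unsettled for other mixtures, but the grade is a cheap precaution, so adopt it for yours.

Dissolve the polymer in hot water and use 5 wt% on both sides of the shell. Find your mixture's clearing range, then make the shells while cholesteric, warming to roughly 10 °C below clearing if necessary. Anneal at the same temperature for about 12 hours. Slow the heating to 0.3 °C/min through clearing, and once everything is isotropic, cool at 3 °C/min to 25 °C.

Expect color to come back in an irregular pattern, with little or no focal conic texture near clearing. Those domains are what you give up for whole shells. For your first batch, order 98% hydrolyzed PVA of 13–23 kg/mol.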